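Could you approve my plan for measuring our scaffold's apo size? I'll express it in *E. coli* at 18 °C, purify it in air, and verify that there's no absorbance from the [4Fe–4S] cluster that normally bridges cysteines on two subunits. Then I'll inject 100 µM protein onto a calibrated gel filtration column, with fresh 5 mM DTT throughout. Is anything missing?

Most people would worry about disulfide-linked dimers, but your DTT covers that. I'm more interested in a blank prepared in surroundings that can mimic the thing left out. Such a blank already shows the response, so the real factor gets too little credit. Legume researchers meet this when the small nitrate dose in their growth solution represses nodule genes before any nitrate treatment begins.

Your cells and buffers can supply colorless metals such as zinc, which could link the cysteines despite DTT. You would report twice the true size and put dimerization before cluster binding.

A cluster-free scaffold can run entirely as a dimer, probably from just such a bridge, so this run alone can't give the apo state. Add a matched sample incubated overnight at room temperature in 100 mM dipicolinic acid with 25 mM MOPS, pH 7.0. Run a folded cysteine-to-alanine mutant too. Then remove the chelator and reconstitute anaerobically. Call the apo form monomeric if both run as monomers and only the wild type regains a dimer peak, now colored.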